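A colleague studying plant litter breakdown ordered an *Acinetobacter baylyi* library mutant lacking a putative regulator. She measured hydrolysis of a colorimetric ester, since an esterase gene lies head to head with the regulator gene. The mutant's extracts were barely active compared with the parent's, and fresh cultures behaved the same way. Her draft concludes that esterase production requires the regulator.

This conclusion needs a map of the DNA actually removed. A deletion that clips the adjacent esterase gene or its promoter would give the same result without any regulation, however often the assay was repeated. She should locate the construction primers' homology arms in the parent genome and check everything between them against current annotation on both strands. If the esterase or its control region is damaged, she should report a combined disruption, build a deletion inside the regulator that spares the intergenic DNA, sequence its junctions, and measure again.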